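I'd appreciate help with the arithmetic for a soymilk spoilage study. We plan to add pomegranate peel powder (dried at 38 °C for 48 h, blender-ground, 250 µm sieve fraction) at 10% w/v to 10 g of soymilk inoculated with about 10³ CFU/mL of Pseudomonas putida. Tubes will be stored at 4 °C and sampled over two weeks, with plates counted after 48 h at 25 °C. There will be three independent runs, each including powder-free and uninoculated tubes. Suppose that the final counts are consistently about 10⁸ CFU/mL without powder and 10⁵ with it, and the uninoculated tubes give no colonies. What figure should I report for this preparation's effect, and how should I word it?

The comparison is between treated and untreated tubes at the same time point: log₁₀(10⁸) − log₁₀(10⁵) = 3, a thousandfold difference. Both started near 10³ CFU/mL, so the control rose by five logs and the treated soymilk by two.

Particle size could affect how quickly the active compounds leach out. However, two weeks is ample for particles this fine to release soluble material, and the sieve fraction is part of the preparation being tested, so it does not bias the figure. Peel carried onto the plates could also suppress colonies, but counting 10⁵ CFU/mL involves roughly a hundredfold dilution or more, followed by further dilution into the agar. That is very unlikely to explain a thousandfold gap.

The figure to report is about 3 log₁₀, given as the mean and standard deviation of the three runs' log differences. Suitable wording is: "Pomegranate peel powder (250 µm sieve fraction, 10% w/v) limited growth of P. putida in soymilk at 4 °C, giving counts approximately 3 log₁₀ CFU/mL lower than the powder-free control after 14 days (10⁵ versus 10⁸ CFU/mL, from an initial 10³)." This should be described as growth inhibition rather than a 99.9% kill, since the treated population still increased about a hundredfold.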